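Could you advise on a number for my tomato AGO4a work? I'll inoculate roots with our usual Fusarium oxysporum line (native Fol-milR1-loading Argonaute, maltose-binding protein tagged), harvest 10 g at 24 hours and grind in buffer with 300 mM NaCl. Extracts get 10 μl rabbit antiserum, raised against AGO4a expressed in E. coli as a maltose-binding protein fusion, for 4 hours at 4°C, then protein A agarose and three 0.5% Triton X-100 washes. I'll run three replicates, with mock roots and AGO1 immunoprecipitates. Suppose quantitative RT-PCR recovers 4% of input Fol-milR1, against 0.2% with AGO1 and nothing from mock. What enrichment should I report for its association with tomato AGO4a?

Fol-milR1 starts in the fungus, where some is loaded into your tagged Argonaute, and some may pass into tomato cells. Grinding infected roots releases both pools into one extract. Argonaute holds its guide tightly, so the fungal complexes should survive 300 mM NaCl, and what matters next is which proteins the serum captures.

Recognition of conserved PAZ or PIWI domains is possible, but plant and fungal Argonautes are divergent enough that I would expect little of it. The tag is a much more direct route. Your rabbit was immunised with a maltose-binding protein fusion, so its unfractionated serum very probably contains plenty of antibodies against that protein, which your fungal Argonaute also carries. Protein A will collect those complexes, Triton washes will leave them attached, and RT-PCR will count their Fol-milR1 just like any bound to AGO4a.

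Capturing only 4% of the extract's Fol-milR1 this way would explain your whole signal, which is entirely plausible. Mock roots contain neither the fungal protein nor the RNA, and the AGO1 antibody, unless raised against a similar fusion, would not capture the tag. Both controls would therefore look clean.

The ratio is 20-fold over AGO1, but you should not report it as enrichment with tomato AGO4a. Much or all of it could be fungal Argonaute, and these data cannot separate the contributions. Repeat with an untagged fungal line, an AGO4a peptide antibody, or serum thoroughly depleted against maltose-binding protein. Confirm that the new pull-down recovers negligible Fol-milR1 from fungus-only extract, then report that experiment's enrichment.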